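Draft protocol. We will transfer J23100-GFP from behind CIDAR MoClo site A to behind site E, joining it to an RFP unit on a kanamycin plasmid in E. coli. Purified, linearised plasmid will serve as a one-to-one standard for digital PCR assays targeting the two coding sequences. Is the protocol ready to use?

Comments. A minimal element is acquiring a different flank, which matters when the enzyme reading it reaches past its boundary. Changing this four-base scar from A to E weakens J23100 about 12.5-fold, probably through polymerase contacts upstream of the -35 box.

That drop may well occur here, but it can mislead only if the answer depends on expression. Your assays count DNA, and every plasmid carries one copy of each target however dim the cells are. Proceed as drafted.

1. Assemble with the standard E junction and select on kanamycin.
2. Confirm the plasmid by sequencing.
3. Purify it and cut once, outside both amplicons.
4. Dilute it into the instrument's working range and run both assays.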